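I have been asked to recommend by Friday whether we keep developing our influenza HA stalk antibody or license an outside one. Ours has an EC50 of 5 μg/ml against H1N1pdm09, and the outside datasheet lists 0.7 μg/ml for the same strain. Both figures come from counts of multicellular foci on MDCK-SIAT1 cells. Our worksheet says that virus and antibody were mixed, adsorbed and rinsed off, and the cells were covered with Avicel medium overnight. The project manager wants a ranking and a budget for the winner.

The usual approach would be to divide the EC50s and declare ours seven times weaker, but that assumes both antibodies had the same opportunity to act. Ours was rinsed away before the virus began to spread. A countable focus needs spread as well as entry, and a stalk antibody can owe most of its potency to being in the overlay. Removing it can raise the EC50 around tenfold, enough to explain this entire gap.

I will ask the supplier about antibody timing and their focus definition, request a sample, and test both antibodies together.

1. I will set up three schedules in triplicate: antibody throughout, antibody only in the overlay, and antibody only during preincubation and adsorption, followed by washing.
2. I will prepare eight threefold dilutions from 30 to about 0.014 μg/ml. The washout series will extend to about 70 μg/ml, roughly 100 times my provisional continuous-exposure EC50.
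3. I will adsorb virus to confluent cells in 24-well plates for one hour at 37°C, aiming for 30 to 60 foci per well.
4. I will replace the inoculum with 0.5% Avicel. For the first two schedules it must contain the full final antibody concentration, which is the step that matters most.
5. After 16 to 20 hours, I will stain for nucleoprotein and count clusters of five or more cells, a cutoff I am fixing now.
6. I will fit 100 × (1 − treated foci / untreated foci) against log concentration, then divide each EC50 by that antibody's continuous value.

A large washout ratio would mean our old protocol understated potency. An overlay-only ratio near one, within replicate variation, would let us drop preincubation. Support for this behavior is limited to one antibody and cell line, so I cannot simply divide our old figure by ten. The ranking and budget must wait for matched continuous-exposure values.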